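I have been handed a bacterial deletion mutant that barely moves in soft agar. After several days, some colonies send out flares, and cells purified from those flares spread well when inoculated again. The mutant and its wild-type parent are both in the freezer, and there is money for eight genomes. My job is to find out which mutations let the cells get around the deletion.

My first thought is to sequence as many flares as possible and look for a common gene. But what does the plate reward? Anything that reaches the edge sooner wins, and even motile wild type can improve within days. One flare could carry both a suppressor and a general spreading mutation. If the spreading mutations cluster in one gene while suppressors scatter across a pathway, my tally will pick the wrong gene. Above all, I need to see what these plates select in wild type.

I will start independent colonies of both strains with the same medium, temperature, lighting and duration. I will pick and purify all edges identically, however ordinary the wild type looks. My eight genomes will be the two unselected parents, four independent escapers and two independent wild-type edge isolates. The frozen wild type only supplies a baseline, since it never faced the selection.

Next I will subtract each parent's variants from its descendants, remembering large deletions, and compare backgrounds by gene, because the substitutions may differ. Genes hit in both are probable assay adaptations. I will group everything left by operon and pathway, favoring changes that should counteract the deletion. If it overactivates a response, I expect broken activators.

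Two controls could mislead me. A gene hit in a fraction f of selected wild-type lineages is missed by n controls with probability (1 − f)^n, which is a quarter for two controls at f = 0.5. For an ambiguous gene, I can cheaply sequence that locus in more wild-type edges.

The evidence behind this concern is limited, and shared mutations might still contribute to rescue. So I will check whether escapers reverse the underlying defect, rebuild the candidate and the adaptation singly and together in the unselected mutant, and put the adaptation into wild type. I must score spreading early, before new suppressors arise. Until then, I have only candidates.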